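A water drop spreads completely flat on a hydrogel implant with a thick coat of water-attracting polymer. Even so, that implant can scar more than an uncoated one, probably because prolonged polymer growth roughens it. A very thin coat can prevent the scarring.

Likewise, flooding bacteria with partners that pass them an editing plasmid can reduce the number edited. Nothing on a standard vector stops repeat matings, and these can kill the recipient. In both cases, maximising an intermediate, wetting or contact, sacrifices the final goal.

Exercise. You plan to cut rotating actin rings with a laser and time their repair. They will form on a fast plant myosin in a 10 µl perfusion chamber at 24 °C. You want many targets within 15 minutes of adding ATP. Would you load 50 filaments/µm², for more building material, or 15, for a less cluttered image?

Solution. The first option also maximises an intermediate, collisions, and so risks passing the point where more helps. Collisions match wetting or mating, while finished rings match scar-free implants or edited cells. The harm takes its own form here: crowded filaments apparently stay in flow-aligned streams instead of curling away. At 50 you might have nothing to cut.

Choose 15 filaments/µm². Rings form best at this moderate density, near the start of collective movement, and extra actin slows and suppresses them long before the glass is full. Apply about 2.4 µM actin without ATP, wash out whatever is unbound, and then add ATP. Wait ten minutes before cutting, so that the rings have matured.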